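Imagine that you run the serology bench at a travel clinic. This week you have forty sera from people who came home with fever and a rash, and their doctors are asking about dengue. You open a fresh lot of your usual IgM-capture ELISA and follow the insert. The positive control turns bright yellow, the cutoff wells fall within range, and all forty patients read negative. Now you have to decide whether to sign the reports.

Sign only if an independently confirmed dengue IgM serum read positive in that same run. If you included none, repeat the run with one, ideally a dependable weak positive, plus a negative serum.

Why isn't the yellow well enough? A patient's IgM gives color only through the antigen and detection antibody. The manufacturer's controls may be IgM with biotin already attached, which needs neither. Either reagent can therefore die, taking all your true positives with it, while the controls look perfect. If your known positive reads negative, throw out the run.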